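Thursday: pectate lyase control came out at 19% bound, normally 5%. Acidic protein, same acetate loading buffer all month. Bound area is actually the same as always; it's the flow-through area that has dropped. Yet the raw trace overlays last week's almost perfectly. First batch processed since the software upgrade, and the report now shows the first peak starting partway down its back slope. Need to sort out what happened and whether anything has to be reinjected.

This is almost certainly integration, since the raw trace hasn't changed. Missing roughly three quarters of the flow-through area would turn 5% into 19%. Most likely the upgrade altered an integration inhibit window or, failing that, the slope threshold or peak width. If the peak starts at exactly the same time in every run, it's the window.

I'll compare settings with last week's, start integration on flat baseline before the flow-through, and reprocess the whole batch under a new method version, keeping the originals. Last week's raw file should also return its old result. If automatic detection still fails, I'll use fixed windows throughout.

Nothing needs reinjecting if the control returns to about 5% and suitability passes. Until then, I'll hold the results and keep the vials cold.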